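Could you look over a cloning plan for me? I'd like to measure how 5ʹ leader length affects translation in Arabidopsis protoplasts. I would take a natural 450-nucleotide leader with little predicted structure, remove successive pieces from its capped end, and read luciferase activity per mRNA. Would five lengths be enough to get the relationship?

Change the design before choosing how many lengths, because each deletion also changes sequence. In budding yeast reporters, extending unstructured leaders from 50 to 500 nucleotides costs about twofold or about eightfold, depending on design. If plants are similarly sensitive, perhaps through different motifs, your curve could misstate the cost of length.

Keep the first 50 nucleotides and start codon context constant, and delete between them. Add an independently designed, unstructured 450-nucleotide leader sharing only those ends and lacking upstream start codons. If its output per mRNA differs from the original's, redesign before fitting a length curve.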